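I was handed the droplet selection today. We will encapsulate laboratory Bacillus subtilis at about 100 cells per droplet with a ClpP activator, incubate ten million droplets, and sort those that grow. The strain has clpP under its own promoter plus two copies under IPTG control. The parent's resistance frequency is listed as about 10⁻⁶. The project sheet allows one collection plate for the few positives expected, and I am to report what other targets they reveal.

The native copy still has its stress-responsive promoter, and that catches my eye. The activator can induce it until it supplies most of the ClpP in the cell. ClpP also works as two stacked rings, so an ordinary missense subunit that assembles badly can trap good subunits in dead complexes. I cannot assume that escape takes three mutations, or some rare special allele. Putting cells in droplets changes none of this.

I will start with quantitative immunoblots of parent and engineered cells, with and without IPTG, each with and without activator. The differences will give me approximate native and added shares during exposure. A more sensitive strain would only tell me that the inserts work.

Next comes capacity. Ten million droplets hold 10⁹ cells, and 10⁹ × 10⁻⁶ is about 1,000 positives. One collection plate would not do. I will pilot 10⁷ to 10⁸ cells per run from independent cultures, with the parent alongside.

Growth in a droplet says little about the degree of resistance, so I will recover clones and measure minimal inhibitory concentrations across a broad series. About 10⁴ cells per well should keep new mutants from confusing the readings. I will pencil in the most expressed locus for highly resistant clones and the weaker loci for intermediate ones. Then I will amplify and sequence each copy with its promoter separately in clones from both groups. Only those intact throughout merit genome sequencing, and there may be none.

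To check trapping, I will hold purified wild-type ClpP constant, add mutant protein at 1:1, 2:1 and 4:1, and measure drug-stimulated activity against an unrelated-protein control. Different tags and native-gel immunoblots will show whether they coassemble.

The evidence behind this is slim, so my pilot decides. If the two strains escape equally often, I will ask for a redesign. Equalizing expression might help, but it is untested, and even weak copies can yield resistance.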